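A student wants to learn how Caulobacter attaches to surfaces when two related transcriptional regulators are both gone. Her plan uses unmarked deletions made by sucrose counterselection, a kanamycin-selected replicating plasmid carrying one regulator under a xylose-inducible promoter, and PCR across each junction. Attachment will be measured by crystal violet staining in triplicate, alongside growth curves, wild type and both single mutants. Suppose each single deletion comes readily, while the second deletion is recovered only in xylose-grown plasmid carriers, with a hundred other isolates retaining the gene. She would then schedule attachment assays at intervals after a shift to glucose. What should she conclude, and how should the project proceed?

A hundred isolates retaining the gene show that the double mutant is hard to recover by this procedure. Does the finished strain need a regulator to grow, or did it only need one to get through construction? Sucrose sensitivity or a modest growth disadvantage could give the same counts as lethality, so she cannot yet call the pair essential. A glucose shift may not settle this, because leaky expression could sustain both growth and attachment.

She should first try to cure the plasmid. That means passaging several cultures without kanamycin or xylose, plating without sucrose and patching for kanamycin sensitivity, with a plasmid-bearing single mutant showing the normal loss rate. If sensitive doubles appear, genome sequencing against the parent will confirm that both genes and the plasmid are gone and reveal possible suppressors. Healthy, verified clones then go into the attachment assay and growth curves beside plasmid-free wild type and single mutants. Depletion is the fallback if only the control cures, or if cured cells are very sick or suppressor-dependent.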